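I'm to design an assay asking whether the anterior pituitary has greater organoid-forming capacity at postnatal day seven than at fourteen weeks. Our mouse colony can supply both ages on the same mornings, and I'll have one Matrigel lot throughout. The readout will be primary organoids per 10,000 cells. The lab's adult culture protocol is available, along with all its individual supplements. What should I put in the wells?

Batch effects are what everyone will ask about, but same-day preparations and a single lot cover those.

The tempting shortcut is to give two different populations whatever already works for one. Yet if their needs differ, I would partly be measuring how near each is to its preferred conditions. Microbiologists meet this when they screen soil isolates for iron scavenging on succinate alone, and overlook strains that would excel on glucose.

The adult protocol would be my succinate, and the pups my overlooked strain. I could get similar counts and dismiss a large developmental difference.

I couldn't have deduced that fewer supplements would help, but the rich adult medium does suppress neonatal organoid formation. Possibly the young cells make enough of some factors already. A pared-down medium gives many more neonatal organoids without a detectable change in adults.

So I'll keep our supplemented base, with RSPO1, EGF, SB202190 and cholera toxin at the usual doses, and drop FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. At least three preparations per age will each go into both this and complete medium, on one feeding and counting schedule. Provided adult yield is maintained, I'll take my main answer from the reduced medium.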